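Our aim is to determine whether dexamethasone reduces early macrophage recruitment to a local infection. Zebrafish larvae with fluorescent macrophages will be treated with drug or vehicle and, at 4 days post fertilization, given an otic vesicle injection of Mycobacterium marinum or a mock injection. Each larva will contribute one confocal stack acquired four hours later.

The primary outcome will be the sum of macrophages inside the vesicle and in a surrounding margin, recorded separately. Interior counts suffice at 3 days, but at 4 days responding cells accumulate outside, and omitting them could mask a drug effect. A pilot will fix the margin at the distance where infected and mock density curves join. We will compare net recruitment, defined as mean infected sum minus mean mock sum, between treatments. Since the supporting evidence is qualitative and no width is validated, we will also test narrower and wider margins.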